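You might look at an inner-ear hair cell that stays bright after transduction is blocked and decide that its calcium hasn't fallen. But the upper cell body glows regardless, probably from dye trapped in organelles. Include it in your measurement and you shrink the real decline below.

Or take Canada's FRAX fracture calculator. It asks whether you've broken a bone, without asking how many, so the extra danger after multiple old fractures gets absorbed into a general estimate. Both methods flatten a real difference by putting unlike things together.

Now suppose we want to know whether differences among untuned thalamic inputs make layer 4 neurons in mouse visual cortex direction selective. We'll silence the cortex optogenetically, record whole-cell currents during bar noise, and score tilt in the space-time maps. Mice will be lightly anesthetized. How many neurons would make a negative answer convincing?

The thalamic current is our oversized measuring box, or our yes-or-no question, and the separate axons are what it merges. Extra neurons will sharpen our estimate of tilt, but each recording still blends overlapping fields. We could become very confident of a false negative. And we can't redraw the box afterward, because the mixing precedes the measurement.

Feedforward models tell us that inputs with identical timing can deliver nearly as much selectivity through their sizes, orientations or surrounds, and that this map won't flag them. Whether cortex does so needs checking. Make the principal experiment imaging of individual thalamic inputs onto the neuron, with bars scaled to their fields and shown at several orientations. Regress shape and kinetics against receptive field position along the preferred axis. Then calculate your sample size from pilot variation in those slopes, grouped by neuron and mouse.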